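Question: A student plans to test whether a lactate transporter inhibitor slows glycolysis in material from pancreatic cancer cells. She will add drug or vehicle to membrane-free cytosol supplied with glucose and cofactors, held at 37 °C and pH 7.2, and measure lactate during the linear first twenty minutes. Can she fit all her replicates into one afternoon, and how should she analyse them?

Model answer: Short readings after restricting an exit can exaggerate inhibition, because trapped product later restores outflow. In intact cells, lactate can do this, while falling intracellular pH can mimic export limitation. Results vary between lines, so work on cells requires checking sustained flux against measured permeability and pH.

Trapping needs a compartment, however, and this extract has none. Lactate is available for assay as soon as it forms, and pH is fixed.

One afternoon is therefore enough. She should split several independent extracts between drug and vehicle, fit the initial slopes and compare them in pairs, reading any decrease as an effect on the soluble machinery.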